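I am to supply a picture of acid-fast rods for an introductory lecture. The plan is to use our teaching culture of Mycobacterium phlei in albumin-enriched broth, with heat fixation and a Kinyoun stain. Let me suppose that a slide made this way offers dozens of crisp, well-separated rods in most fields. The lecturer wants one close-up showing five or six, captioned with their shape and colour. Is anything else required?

I would worry about heat-only fixation if I were counting cells or calling a culture negative, because broth smears cling poorly and can come up short or blank. For those jobs I'd add UV-C after heating, which makes a lasting albumin film that presumably pins the rods down.

This picture needs only half a dozen, however, and I'd have dozens per field to choose from. The caption says nothing about abundance, so missing cells cannot make it wrong. I'll keep the usual preparation, pick a clean field and take the photograph.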